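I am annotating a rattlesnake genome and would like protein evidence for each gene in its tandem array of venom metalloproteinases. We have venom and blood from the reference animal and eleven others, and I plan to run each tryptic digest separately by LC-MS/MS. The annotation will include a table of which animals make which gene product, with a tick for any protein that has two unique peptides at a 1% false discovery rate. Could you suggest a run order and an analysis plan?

A tandem array means many similar proteins, and some of your animals may lack some of the genes. At least one venom metalloproteinase yields "unique" peptides in snakes that have no gene for it, so two peptides could earn a false tick. Insisting on zero peptides before leaving a cell blank would likewise conceal real differences between animals.

1. Use the blood DNA to find, for each variable gene, an animal that lacks it but retains its relatives.
2. Inject a strongly positive venom, do your normal washes, and inject that negative. Search the controls and all other venoms with identical settings, with match-between-runs disabled.
3. For each protein, remove the stretches shared with relatives and those never detected in any venom. What remains is the sequence you can score.
4. Calculate the fraction of that sequence covered in each animal, and compare the abundance of the same peptides across animals. Give this step the most attention. Clear positives are almost fully covered and have far higher counts, whereas background can cover nearly half of the scorable metalloproteinase domain.
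5. If the negative gives unique peptides, tick only animals well above its coverage and abundance. Enter faint, patchy evidence as "probably absent", a category that may include very low expression. If it gives none, your two-peptide rule may serve for that protein.
6. Repeat the comparison for an abundant family member expected in all twelve venoms, and rerun any sample in which it is also weak.
7. Check representative calls and all borderline ones against genomic sequence or full-length transcripts.

Keep the injections separate. In a tandem mass tag batch mixing positives and negatives, coverage misleads, and you would need intensities relative to known negatives in that batch, plus independent confirmation. For this annotation, genotype the animals first and cite peptide support only where it clearly exceeds background.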